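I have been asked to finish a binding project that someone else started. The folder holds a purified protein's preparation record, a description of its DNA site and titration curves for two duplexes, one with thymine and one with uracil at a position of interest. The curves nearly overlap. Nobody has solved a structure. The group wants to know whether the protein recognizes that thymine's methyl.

What would make those curves an answer? The protein would have to hold both duplexes the same way. If losing the methyl permits a different, equally favorable fit, I could miss a real interaction. Such compensation is inferred from sparse evidence, and I cannot guess its frequency.

I therefore need to add the methyl to another base. I will put T:A, U:A, C:G and 5-methyl-C:G into otherwise identical duplexes around 60 base pairs long and replicate every Kd. If RT ln[Kd(C)/Kd(5-methyl-C)] is positive beyond error, the methyl helps binding even though RT ln[Kd(U)/Kd(T)] is near zero.

I also need to see the fit. I will label one strand end and digest the T, U and methylcytosine duplexes with DNase I, alone and with saturating protein. Differences absent from naked DNA point to an altered complex.

Rescue with an ordinary footprint would support recognition, possibly through DNA shape. I will accept a negative only with two null comparisons, specific binding and matching footprints. Should neither cytosine duplex bind specifically, my question stays open.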